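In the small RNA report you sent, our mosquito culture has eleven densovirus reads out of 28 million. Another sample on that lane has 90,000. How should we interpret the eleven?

Those eleven reads are most likely spillover from the strongly positive sample, so I wouldn't call your culture infected on this evidence. They amount to about 0.012% of its viral count, which index misassignment or slight carryover during library preparation could readily produce.

Three checks on the existing data would help:

- Look at the other libraries on the lane. A similar trickle in blanks or unrelated samples marks it as background.
- Check the indexing. Single indexes, or an index shared with the positive sample, make misassignment more likely. With unique dual indexes, carryover during preparation is the better explanation.
- Look for other abundant sequences specific to the positive sample. If they appear in yours at roughly one in 8,000, spillover accounts for the eleven.

There are too few reads to judge a size profile or genome coverage, so I'd record the result as "trace reads, consistent with cross-sample contamination; infection status undetermined."

Even zero reads wouldn't establish that the culture is virus-free, because mosquito cells can carry densovirus without making detectable small RNAs from it. If its status matters, run qPCR on freshly extracted DNA from the culture, with an extraction blank and a positive control. A negative result now and again a few passages later would be good grounds for treating it as clean.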